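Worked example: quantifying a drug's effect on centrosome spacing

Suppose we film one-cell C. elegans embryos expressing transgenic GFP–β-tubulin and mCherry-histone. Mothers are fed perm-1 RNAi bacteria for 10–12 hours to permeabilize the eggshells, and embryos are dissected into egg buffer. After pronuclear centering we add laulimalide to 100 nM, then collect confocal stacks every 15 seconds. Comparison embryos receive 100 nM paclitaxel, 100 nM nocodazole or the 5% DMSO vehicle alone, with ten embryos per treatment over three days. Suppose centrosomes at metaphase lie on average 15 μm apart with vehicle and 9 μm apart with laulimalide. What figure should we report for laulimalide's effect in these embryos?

Let's put the two means on the board: 15 μm with vehicle and 9 μm with laulimalide. Before subtracting, we should ask what else differs between those groups.

Both have the same strain, RNAi, dissection and imaging, and both receive the vehicle. Five percent DMSO is substantial and can favour microtubule assembly, so we shouldn't simply assume it is inert. However, 15 μm is about the normal length of a first metaphase spindle. The controls show little sign of a solvent effect, let alone one approaching 6 μm.

What about the tagged tubulin? Its effect needn't cancel, because it could alter the response to drug while leaving untreated spindles normal. Laulimalide binds β-tubulin, so the idea is reasonable. But the tagged protein is normally a minority of the pool, incorporated alongside endogenous tubulin, leaving plenty of ordinary binding sites. To manufacture a 40% shortening, it would have to sensitize the spindle strongly while leaving its baseline length intact, which seems unlikely. Even a modest change in sensitivity would affect extrapolation to wild type, while our measurement would remain correct for these embryos.

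We also need metaphase to mean the same thing in both groups, since the drug may disturb chromosome alignment or timing. The histone channel lets us use the last frame before chromatid separation is attempted. At 15-second intervals, being a frame out should shift spacing by roughly a micrometre at most, far short of our difference. Measuring through the stacks in three dimensions prevents a tilted spindle from looking short.

We should report that 100 nM laulimalide, added after pronuclear centering, reduced mean metaphase centrosome spacing by 6 μm, from 15 to 9 μm, or 40% relative to vehicle, in these permeabilized transgenic embryos. The 100 nM is the bath concentration.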